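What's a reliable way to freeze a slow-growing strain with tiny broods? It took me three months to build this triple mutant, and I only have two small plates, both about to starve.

Use a standard slow glycerol freeze, but expand the strain as well. Today, move a small chunk from each plate onto two or three seeded plates. Starvation is no emergency, since the larvae survive for weeks, and freshly starved L1s and L2s are the stages that freeze best.

I'd freeze one original plate as a vial or two of insurance, and keep the other wrapped in Parafilm at 15°C. Then make the permanent stock:

1. Set up six to ten 6 cm plates with 20 to 30 adults each, as numbers allow, at the strain's best temperature. Many parents on a thin lawn make up for tiny broods.
2. Harvest about a day after the food runs out, when you see plenty of small larvae.
3. Wash the worms off in S buffer or M9, spin gently, and leave about 3 ml. Spinning matters because L1s settle slowly.
4. Add an equal volume of S buffer containing 30% glycerol, mix, and dispense 1 ml per cryovial. For the insurance freeze, scale down to 1 ml in total.
5. Put the vials in a closed Styrofoam box at −80°C overnight. They need to cool slowly, so don't snap freeze them.
6. After a few days, warm one vial in your hand until just melted and tip it beside the lawn on a seeded plate. Move survivors to fresh food, confirm that they reproduce, and genotype all three loci.
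7. Split the remaining vials between two freezers, ideally with some in liquid nitrogen.

If recovery is poor, try a trehalose and DMSO freezing solution, which often gives better survival and also recovers older stages. Soft agar freezing medium is useful when vials are scarce, because you can scrape out a little without thawing the rest.

Should the triple prove too sick for either, freeze it with the most harmful allele balanced, along with the intermediate doubles. Keep live plates going until a test thaw has given you fertile animals.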